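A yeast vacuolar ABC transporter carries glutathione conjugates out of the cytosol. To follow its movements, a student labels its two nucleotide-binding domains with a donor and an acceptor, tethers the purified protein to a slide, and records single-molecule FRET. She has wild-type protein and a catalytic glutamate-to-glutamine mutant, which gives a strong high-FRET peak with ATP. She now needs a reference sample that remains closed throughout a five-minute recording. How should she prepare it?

She should prepare two candidates, the mutant and vanadate-trapped wild type, and measure both how much of the time each is closed and how long each closure lasts.

A strong peak, like a closed structure, shows only abundance. Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening. The mutant barely hydrolyzes ATP, but escapes by reversing closure, with lifetime 1/k_reverse. If hydrolysis is fast and the opening rates are similar, the mutation gains nothing. Thus bovine MRP1 in detergent reopens after about half a minute with or without it, whereas mutant TmrAB in nanodiscs holds for tens of minutes. Vanadate is also uncertain, since it leaves some transporters mostly open.

1. Give both proteins 5 mM Mg-ATP and saturating substrate. Add 1 mM orthovanadate to part of the wild type, leaving the rest untrapped. Vanadate retains ADP after hydrolysis, so it needs active enzyme.
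2. Preincubate through many turnovers. Ten to twenty minutes is an untested starting point, so sample fresh fields until the high-FRET fraction plateaus. Keep all ligands present during imaging.
3. Record for longer than the untrapped closed dwell, because short traces make cycling molecules look locked. Start with 300 ms frames at low laser power, and reduce exposure further to reach five minutes.
4. Report molecules that never close and exclude them from kinetics. Measure closed occupancy and dwell times for the rest.
5. Obtain k_bleach from irreversible signal loss, keeping reversible FRET drops separate. For dwells ending by either route, calculate 1/τ_closed = 1/τ_observed − k_bleach.
6. Accept a candidate only if it clearly outlasts untrapped wild type. The fraction remaining closed is exp(−t/τ_closed), so retaining half for five minutes requires a lifetime above about 430 seconds.

If neither qualifies, their closed segments can still locate the high-FRET peak and provide a bleaching rate, provided that each segment is censored at opening.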